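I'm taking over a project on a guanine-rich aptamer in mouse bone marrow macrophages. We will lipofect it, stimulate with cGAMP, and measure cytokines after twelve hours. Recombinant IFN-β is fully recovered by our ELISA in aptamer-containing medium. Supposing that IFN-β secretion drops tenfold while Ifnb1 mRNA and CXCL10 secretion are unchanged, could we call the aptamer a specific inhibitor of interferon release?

An aptamer might mask the ELISA's target, but full recovery of the recombinant protein answers that.

What bothers me is inferring that everything else works from one unaffected protein. Cells that curtail translation don't necessarily curtail it evenly, and a privileged transcript can deliver its usual output amid a general collapse.

Human monocytes transfected with G-rich, ODN2216-like DNA do exactly that, sustaining CXCL10 while interferon translation fails. With another species and another oligonucleotide, I have only a suspicion. If it holds, though, we'd be presenting a broadly harmful molecule as a selective inhibitor, and placing its action at the wrong step.

I could conclude only that the loss lies beyond mRNA abundance, since CXCL10 can't vouch for protein synthesis. To go further, I'll compare the aptamer with a guanine-to-thymine control and untreated cells, including viability. Starting with an eight-hour harvest, I'll add 100 µg/ml cycloheximide and profile polysomes on 10–50% sucrose, then measure both messages in four fractions carrying equal foreign RNA. Shutdown with escape should shrink the polysome peaks and shift Ifnb1 lighter while Cxcl10 stays heavy. Only normal translation would justify pursuing a release defect.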